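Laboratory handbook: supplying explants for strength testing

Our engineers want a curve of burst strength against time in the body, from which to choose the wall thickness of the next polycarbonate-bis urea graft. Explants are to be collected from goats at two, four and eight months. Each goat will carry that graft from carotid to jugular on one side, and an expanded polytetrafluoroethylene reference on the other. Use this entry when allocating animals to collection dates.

1. Operate on a few goats before fixing the allocation. With this pair of neck grafts, some goats develop bilateral jugular narrowing and brain swelling and need euthanasia by about four weeks, before your earliest collection. Findings are mixed across labs, so establish what happens here.

2. Set humane endpoints with the veterinarian, image both jugulars by Doppler at baseline and weekly, and assess neurological condition daily. Graft flow alone says too little about the brain.

3. Get urgent veterinary attention for two narrowed veins or signs such as stumbling, blindness or seizures. Try single grafts in later goats, randomizing material and side and sparing the opposite vein. This takes twice the animals per explant and is not a validated safeguard, so keep observing.

4. Examine the brain, jugulars and junctions of early casualties, and report their grafts to the engineers. Survivors alone could give too favorable a picture.

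5. Allocate the rest. If pairing must continue despite losses, assign n/(1 − p) goats per date, where n is the number needed and p is our loss fraction. If the first goats remain healthy with good drainage well into the second month, allocate as planned and monitor them all.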